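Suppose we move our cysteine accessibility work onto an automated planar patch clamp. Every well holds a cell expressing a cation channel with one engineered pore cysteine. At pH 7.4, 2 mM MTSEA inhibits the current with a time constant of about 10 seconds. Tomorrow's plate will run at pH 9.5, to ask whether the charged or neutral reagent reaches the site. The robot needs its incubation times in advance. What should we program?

You may want to predict a 100-second time constant, since the charged form falls tenfold. But millimolar reagent can nearly saturate modification, apparently because bound reagent waits for a slow movement that exposes the cysteine. Losing reagent then costs little, and extra thiolate gains little. Provisionally expect about 20 seconds, and spread readings over 80 to 100 seconds of cumulative exposure, with more available if no plateau appears.

That guess rests on thin evidence, so make the plate test it. Run both 2 and 0.1 mM at each pH, giving the dilute wells much longer. Include intracellular cysteine as a scavenger, alternate with reagent-free additions to track rundown, and read inhibition after washout.

From the measured pH, calculate the charged fraction, 1/(1 + 10^(pH − 8.5)). Now fit τ = τmin × (1 + K/C), taking C first as the charged concentration and then as the neutral one. Leave the intercept free! It gives the shortest attainable time constant, and slope over intercept gives K, the concentration for half the maximal rate. Favor the species that puts every condition, in order, on one rising line.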